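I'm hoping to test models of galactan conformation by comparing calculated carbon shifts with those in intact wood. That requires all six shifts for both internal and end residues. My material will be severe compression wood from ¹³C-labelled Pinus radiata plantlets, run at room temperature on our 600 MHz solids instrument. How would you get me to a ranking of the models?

Most people would start with INADEQUATE, but here it distinguishes only about two carbons per galactose, leaving most of your comparison empty.

Collect opposite wood as well, and record matching cross-polarisation proton-driven spin diffusion spectra with 30 ms mixing. At 78.5 ppm for internal residues and 69.5 ppm for ends, calculate compression slice − k × opposite slice. Set k initially by matching cellulose at 89 ppm, then vary it, keeping only complete patterns that stay put. This yields all twelve shifts, though no abundances, so rank your models on peak positions alone.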